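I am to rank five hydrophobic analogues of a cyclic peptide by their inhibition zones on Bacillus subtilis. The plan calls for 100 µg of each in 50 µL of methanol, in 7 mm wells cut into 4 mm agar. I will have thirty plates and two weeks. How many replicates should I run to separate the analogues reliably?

Before counting replicates, I notice that every comparison uses one high concentration of something greasy. Responses to such substances can turn downward, and repetition only measures the downturn more precisely. I remember that soap-like compounds binding bacterial lipids can give less fluorescence at high doses, probably because clusters dim the reporting dye.

My zones could understate activity in the same way. A potent analogue might come last simply because 100 µg lies beyond its active range.

So the replicate count has to wait. A hydrophobic peptide's zone can be largest at a few micrograms and absent at ten times as much. That is known from just one compound, with no explanation, so I must look for myself. I'll spend ten plates testing each analogue in duplicate at 0.05, 0.5, 5, 50 and 100 µg, all in 50 µL. Ten more will locate both ends of each range in twofold steps. The scatter will then tell me how to replicate on the last ten, at doses where zones are still rising.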